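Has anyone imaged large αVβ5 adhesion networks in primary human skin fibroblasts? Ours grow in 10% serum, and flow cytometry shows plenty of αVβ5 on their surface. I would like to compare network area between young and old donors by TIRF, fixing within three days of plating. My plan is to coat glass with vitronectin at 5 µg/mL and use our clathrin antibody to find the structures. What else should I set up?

Add fibrillar collagen I before committing your donor cells. In serum-grown mouse C2C12 myoblasts, it brings out large networks in one to three days, whereas vitronectin takes around ten. Your plan could leave both age groups with little to measure. That timing is not firmly quantified and may differ in fibroblasts, so first score the fraction of cells with networks on each coating after one, two and three days.

Keep everything cold while blending rat-tail collagen I (3–4 mg/mL), 10× DMEM and 10× reconstitution buffer at 8:1:1. Aim for 26 mM bicarbonate, 20 mM HEPES and pH 7.4. Spin it (9,000 g, 3 minutes, 4 °C), spread the thinnest film you can, and leave it on ice for 5 minutes. Set it for 30 minutes at 37 °C in 5% CO₂ and plate while wet. Don't assume a dilute acidic coating will do the same job.

Change your stain too. Look for connected αVβ5 and stonin1 signal without paxillin. In myoblasts, clathrin marks only scattered parts of a network, so report it as a fraction of the area you have already outlined.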